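A Western blot is meant to pick out one protein from thousands, using an antibody to mark it as a band. Researchers often confirm the band with another supplier's antibody. Yet both can mark the same wrong band, probably because they recognise overlapping parts of the target and so stick to the same impostor.

Agreement about absence can be just as hollow. In mice making a long proline-arginine repeat protein, antibodies against two different parts can both leave tissue slices blank, although the protein is detectable once extracted and unfolded. It possibly takes a shape that antibodies miss, and both stains need an accessible target.

In each case, the second test may share the weakness of the first.

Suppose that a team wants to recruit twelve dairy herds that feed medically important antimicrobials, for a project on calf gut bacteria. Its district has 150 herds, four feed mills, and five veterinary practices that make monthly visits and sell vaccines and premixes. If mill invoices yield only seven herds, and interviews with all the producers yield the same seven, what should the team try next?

Two matching lists make the district look exhausted, but lists with a common gap will match too. Just as a hidden protein escapes both stains, a premix bought from a veterinarian can escape both searches. It generates no mill invoice, and producers may leave it unmentioned, possibly because a short outbreak treatment is easily forgotten. The team could move on while eligible herds remain next door.

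Seven is therefore a minimum. Invoices and interviews can together overlook around half the users, though the evidence is too thin to promise another seven. Before widening the search, request prescriptions and sales records from all five practices, including handwritten prescriptions and older ones still valid. Trace each to a mill delivery, a veterinary sale or no purchase. Then call the newly identified buyers and, since buying doesn't prove feeding, ask whether that particular product went into feed or milk before enrolling them.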